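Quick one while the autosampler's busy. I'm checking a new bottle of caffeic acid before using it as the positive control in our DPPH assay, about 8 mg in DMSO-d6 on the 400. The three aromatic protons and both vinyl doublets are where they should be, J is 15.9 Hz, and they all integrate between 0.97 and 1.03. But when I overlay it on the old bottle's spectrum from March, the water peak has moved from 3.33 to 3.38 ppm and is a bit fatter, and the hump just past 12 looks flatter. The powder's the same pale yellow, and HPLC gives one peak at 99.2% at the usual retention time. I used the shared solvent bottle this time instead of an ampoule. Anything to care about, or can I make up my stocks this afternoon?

Go ahead and make up your stocks. The integrals, the 15.9 Hz trans coupling and the HPLC result all say the caffeic acid is fine.

Both changes fit wetter DMSO from the shared bottle. Extra water shifts the water peak slightly downfield, and exchange with the carboxylic acid proton broadens both it and the hump past 12 ppm. There's no need to rerun it.

Keep the stocks in amber vials or foil, since light isomerises caffeic acid in solution, and make the working dilutions fresh on the day.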